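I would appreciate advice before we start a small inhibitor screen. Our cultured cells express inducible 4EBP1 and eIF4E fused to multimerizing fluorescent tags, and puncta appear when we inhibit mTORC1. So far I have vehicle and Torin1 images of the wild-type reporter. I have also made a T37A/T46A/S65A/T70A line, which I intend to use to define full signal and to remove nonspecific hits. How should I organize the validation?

Build a different always-on control first. Your 4A line can still gain puncta when mTORC1 is inhibited, so it may understate full signal and eliminate true hits. Additional, unmapped phosphorylation sites are the likely cause, which makes one more guessed mutation unreliable.

1. Substitute alanine for all serines and threonines in 4EBP1. A less studied alternative is to replace the RAIP motif, residues 13–16, with alanines.
2. Include Y54A/L59A to expose aggregation that does not require binding.
3. Make a version that retains the four major sites but lacks the other serines and threonines. It should behave like wild type.
4. Apply vehicle or 50 nM Torin1 for about 12 hours, adjusting conditions with your wild-type line. Include 4A, since other labs' experience is mixed and you should measure its response yourself.
5. Within matched fluorescence bins, score the percentage of cells with more than ten puncta, using about 50 cells in each of three replicates. Your always-on control must be equally high under both treatments.

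Retain compounds that raise puncta in both wild type and 4A, and judge them by endogenous phospho-S6K and phospho-4EBP1 blots.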